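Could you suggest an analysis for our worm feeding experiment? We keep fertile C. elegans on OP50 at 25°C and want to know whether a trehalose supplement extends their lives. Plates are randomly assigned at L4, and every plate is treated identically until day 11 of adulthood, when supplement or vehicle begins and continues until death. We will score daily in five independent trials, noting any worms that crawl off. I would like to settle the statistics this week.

Use the ordinary logrank test as your primary analysis. It can mislead in worm diet work when lifelong foods change mortality before about day 10 and the curves then converge. That pattern calls for an early-weighted Wilcoxon test. Your groups are treated alike until day 11, however, so the supplement cannot affect those early deaths. Emphasizing them would only emphasize noise.

Specify now that the comparison includes worms still alive and under observation when dosing begins. Run both arms together in every trial, censor lost worms when last seen alive, and use R's survival package:

`survdiff(Surv(day, dead) ~ supplement + strata(trial), data = dosed, rho = 0)`

Start with extra animals, since many will die before treatment at this temperature. Report the difference in Kaplan-Meier mean remaining lifespan with its confidence interval, plus the age at 75% mortality. The interval tells you how large a benefit remains plausible. Plot daily mortality on a log scale to describe when any effect appears, and keep logrank as the primary result.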